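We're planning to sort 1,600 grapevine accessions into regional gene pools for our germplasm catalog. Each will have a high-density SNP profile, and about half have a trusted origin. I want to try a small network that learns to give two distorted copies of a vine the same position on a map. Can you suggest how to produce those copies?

Begin with allele flips, and add masking as a supplement. For each copy, pick a rate uniformly from near zero to 0.99. Make the selected homozygous calls heterozygous, and switch selected heterozygous calls to a random homozygote.

In dog clades, masking by itself brings about four times the error, even when intensified. Grapevines may differ, so train with each distortion and with both, across seeds. Classify withheld vines of trusted origin by their three nearest labeled training neighbors. Favor flips if they win beyond the seed spread, and otherwise catalog with whatever classifies best.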